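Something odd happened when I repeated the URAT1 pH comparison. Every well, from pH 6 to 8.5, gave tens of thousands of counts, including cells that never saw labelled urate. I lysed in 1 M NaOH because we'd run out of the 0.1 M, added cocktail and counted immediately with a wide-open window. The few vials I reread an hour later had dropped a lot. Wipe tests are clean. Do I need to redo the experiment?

Probably not. This looks like chemiluminescence from the 1 M NaOH reacting with the cocktail, which explains both the counts in unlabelled cells and the rapid fall. Your label should still be there, so keep the vials.

1. Leave them in the dark at room temperature overnight.

2. Recount with the proper isotope window and luminescence correction, if available. For carbon-14, raising the lower limit to about 10 to 12 keV removes most luminescence at some cost in efficiency. That cutoff would lose most of a tritium signal.

3. Read them again a few hours later. If the unlabelled samples are at background and the rest are stable, use those counts and discard the originals.

4. Check for cloudiness, separate layers and uneven quench values, since strong alkali can also affect counting efficiency. Count your dose standards in the same mixture and window.

If the blanks stay high, neutralise one blank and one labelled vial with about 60 µL of glacial acetic acid per mL of 1 M NaOH, adding cocktail if cloudy. If that works, treat them all alike. You only need to repeat the experiment if they still won't settle and you have no spare lysate.

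Next time, dilute the NaOH tenfold before lysing.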